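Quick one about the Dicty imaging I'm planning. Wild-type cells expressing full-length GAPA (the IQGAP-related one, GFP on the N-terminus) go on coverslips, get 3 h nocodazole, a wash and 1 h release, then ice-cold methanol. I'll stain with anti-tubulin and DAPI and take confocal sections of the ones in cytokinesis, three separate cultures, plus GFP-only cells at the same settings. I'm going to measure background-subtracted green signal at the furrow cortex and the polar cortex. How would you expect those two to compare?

Let's start with what should position GAPA. It associates with cortexillin, which concentrates in the cleavage furrow, and cells need it to finish cytokinesis properly. That points us towards the equator.

Could GFP spoil those interactions? To flatten the pattern, the tag would have to largely abolish recruitment. We have the full-length protein, with GFP at the N-terminus and the GAP-related and C-terminal regions intact, so there is little reason to expect that. Rescue of a null would establish full function, but we don't need it to compare these two regions.

We might also get extra furrow signal from geometry or uneven extraction by methanol. Confocal sections limit thickness effects, and our GFP-only cells give us a check on nonspecific enrichment, although they may be dim after fixation. If we measure while the two sides of the furrow are still resolved, we also avoid counting two cortices as one.

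So we should expect the furrow cortex to be brighter than the polar cortex, giving a furrow-to-pole ratio above one, with some signal remaining at the poles and in the cytoplasm. The GFP-only ratio should sit near one.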